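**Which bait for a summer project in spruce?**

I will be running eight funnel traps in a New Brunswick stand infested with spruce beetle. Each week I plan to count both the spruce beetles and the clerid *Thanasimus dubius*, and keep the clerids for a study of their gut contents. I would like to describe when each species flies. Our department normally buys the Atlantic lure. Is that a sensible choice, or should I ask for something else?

Yes, it is sensible, because you need the clerids.

The Atlantic lure is a poor choice for people who only want lots of spruce beetles from infested New Brunswick stands. They get several times as many by using MCOL, seudenol and spruce terpenes without frontalin. But that blend catches under a fifth as many *T. dubius*, which would leave you short of both dissection material and flight records. The Atlantic lure contains frontalin and brings in both your species.

Hang the traps before flight starts, give all eight the same lure, and replace it as the supplier directs. Empty them on a fixed schedule, and preserve the clerids promptly in whatever way your gut analysis requires. Bear in mind that they may eat other insects in a dry cup. Check your bark beetle identifications too, since eastern larch beetle will probably turn up. Then plot each species' catch per trap-day against date, treating it as an index of flight activity.

Go ahead with the department's usual order.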